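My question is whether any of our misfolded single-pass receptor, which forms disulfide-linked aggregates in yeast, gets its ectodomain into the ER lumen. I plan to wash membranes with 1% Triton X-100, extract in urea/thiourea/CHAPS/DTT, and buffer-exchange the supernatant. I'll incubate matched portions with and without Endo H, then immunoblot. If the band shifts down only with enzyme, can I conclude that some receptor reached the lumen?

Best answer: Most people would worry about proteases in the extract, but those would also act in your matched portion without enzyme.

Less obviously, you remove lipid from an embedded aggregate before trying to dissolve it. That can enlarge aggregates, probably through sticking between exposed transmembrane stretches. After Triton, much of your receptor may resist the urea mixture and stay in the pellet, which would undermine any estimate of its amount or of the fraction glycosylated.

You are asking only whether any molecules got in, though. Losing some receptor cannot put N-linked glycans on the remainder, and those glycans are attached in the ER lumen. However unrepresentative the recovered molecules are, a shift shows that they were there.

So yes, that result would support your conclusion. Run the preparation as planned, wash included, and report that at least some receptor is translocated and glycosylated.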